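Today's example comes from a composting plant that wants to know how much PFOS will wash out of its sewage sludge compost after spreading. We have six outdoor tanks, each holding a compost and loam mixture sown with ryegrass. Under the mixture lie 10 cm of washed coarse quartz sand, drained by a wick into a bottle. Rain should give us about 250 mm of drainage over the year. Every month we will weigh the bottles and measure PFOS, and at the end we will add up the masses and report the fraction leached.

That sum could make mobile PFOS look firmly bound to the compost, because most of what leaves the compost may never reach the bottle. Quartz grains sorb little, but drained sand is full of air-water interfaces, and PFOS collects on them. Each centimetre of sand can delay its arrival by roughly 65 mm of drainage.

So let us size the bed. First, estimate its working water content, θ, from its retention curve, the flow rate and the wick's suction. Next, find the interfacial area per volume, A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Coarse sand at about a fifth of saturation has θ near 0.07 and A near 43 cm⁻¹.

The drainage needed for breakthrough is D = L(θ + KA), where L is thickness and K is the interfacial partition coefficient. For PFOS below about 1 mg/L, start with 0.15 cm. Our bed needs 650 mm, and we expect only 250! These constants rest on thin evidence, so also try K from 0.03 to 0.6 cm. Even the lowest uses up half our year.

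We want D below about a tenth of total drainage, which permits less than half a centimetre of sand. I would therefore rest the mixture on fine stainless mesh over a perforated plate. If you must have a bed, use minimal coarse gravel, or model its retention and run longer.

The mesh design is unproven, so check the assembly by comparing PFOS with bromide at a realistic unsaturated flow. Flooding removes the interfaces and can give a false pass. Avoid saturated packing too, since it may release a small early peak that resembles the main breakthrough. Finally, extract any underlayer with its pore water, and balance that mass together with the mixture and the leachate.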